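Wells of hormone-deprived prostate cancer cells can glow brighter with the viability dye resazurin after anti-androgen treatment, although they hold no more cells. Each cell appears to convert more dye, possibly through cytoplasmic enzymes, so DNA is the safer measure. What I take from this reading is that an experimental variable can act on the conversion that makes something visible.

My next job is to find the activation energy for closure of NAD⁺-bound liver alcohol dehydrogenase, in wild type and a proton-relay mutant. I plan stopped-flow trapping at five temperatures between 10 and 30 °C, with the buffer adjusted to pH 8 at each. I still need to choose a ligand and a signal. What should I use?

I have a conversion in the way too. Closure is my cell number, trap chemistry my dye reduction, and the mutation my drug, though here I'd expect a low reading. Pyrazole must give up a proton once bound, and a faulty relay can make that first-order step limiting however much I add. My Arrhenius slope might then describe proton transfer.

I'll monitor tryptophan quenching, exciting at 295 nm, and start with 4–30 mM trifluoroethanol and 0.05–1 mM NAD⁺. I'll compare caprate, which arrives ionized, and pyrazole in both proteins, including at both temperature extremes, since the slowest step could change. At a given temperature, closure that happens before trapping must have one set of constants for every ligand. I'll reject models that need otherwise, and build the plot from globally fitted closing constants for the fastest trap.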